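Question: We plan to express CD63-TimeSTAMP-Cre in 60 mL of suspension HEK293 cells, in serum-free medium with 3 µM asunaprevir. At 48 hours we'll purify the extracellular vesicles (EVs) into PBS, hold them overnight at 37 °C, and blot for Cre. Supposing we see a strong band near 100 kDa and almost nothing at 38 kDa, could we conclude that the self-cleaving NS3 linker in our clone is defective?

Best answer: Your test asks a reaction that was suppressed in cells to start up later in purified particles. Whenever a step is postponed like that, its surroundings change too, so a negative result can't distinguish broken machinery from sound machinery in a place where it doesn't work.

Here the postponed step is linker cleavage, and even a good TimeSTAMP clone gives the blot you describe. EVs made in asunaprevir stay almost entirely uncleaved after washing and as much as three days of warming. Nobody knows why. Retained drug might contribute, but EVs made without it show no further cleavage either. You could end up discarding a perfectly good plasmid.

To get free Cre, leave asunaprevir out from transfection through purification. Cleavage is apparently slow enough for some fusion to be sorted into EVs first. Harvest at about 48 hours, skip the overnight incubation, and keep one culture in 3 µM drug as your uncleaved reference. Blot lysates and equal particle numbers, including an unanchored Cre control. A working clone should give a 38 kDa band in the drug-free EVs. If you need more than it provides, make a new batch with a DnaB mini-intein linker carrying C1A and S155D.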